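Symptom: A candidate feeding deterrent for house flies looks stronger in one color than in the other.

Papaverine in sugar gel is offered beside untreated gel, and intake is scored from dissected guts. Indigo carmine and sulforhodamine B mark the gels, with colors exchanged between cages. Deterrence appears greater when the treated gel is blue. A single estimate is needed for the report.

Papaverine can make indigo carmine harder to see as time passes. Meals of blue treated gel then go unrecorded, inflating deterrence and lowering the apparent fraction that fed. Pooling both arrangements only halves the bias.

Base the estimate on cages with sulforhodamine B in the papaverine gel and indigo carmine in the untreated gel, and use that arrangement exclusively from now on. Calculate (red − blue)/(red + blue + purple), and measure color preference separately without papaverine. The evidence is qualitative, so compare treated and untreated blue gels over your full storage and feeding period.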